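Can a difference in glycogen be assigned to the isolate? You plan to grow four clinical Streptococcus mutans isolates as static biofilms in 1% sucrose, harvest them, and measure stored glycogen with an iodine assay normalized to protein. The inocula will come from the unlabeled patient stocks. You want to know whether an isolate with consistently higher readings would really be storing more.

Read the assay in the ordinary way. Mistaking a labeling effect for an isolate's own trait is a risk with reporter strains, where one S. mutans isolate can form a lawn with a GFP construct yet aggregate with an mCherry construct. Those strains need imaging against their parents. Your inocula have never been transformed, so no reporter swap applies. Run reagent blanks and glycogen standards, harvest all biofilms at the same age, and compare glycogen per unit protein across independent cultures. Report reproducible differences as differences between the isolates.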